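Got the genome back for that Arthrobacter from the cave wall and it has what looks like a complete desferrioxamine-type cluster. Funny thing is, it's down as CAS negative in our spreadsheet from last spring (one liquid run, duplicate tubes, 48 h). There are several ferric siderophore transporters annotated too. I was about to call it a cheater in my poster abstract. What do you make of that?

I'd hold off on calling it a cheater. With a complete cluster, my bet is that it's a producer that didn't switch on in that test. The transporters don't settle it, since producers need them too and often take up their neighbours' siderophores.

The likeliest explanation is enough iron in the medium or glassware to repress production. Next is timing, as 48 h may be early for a slow cave isolate. Carbon source matters too, since a good producer on one substrate can look negative on another, and the best one varies by strain. Desferrioxamines also react slowly with CAS, so an early reading without shuttle solution could miss a weak signal.

Repeat it in low-iron defined medium in plastic, with three cultures each on glucose, succinate and, if you can, a third substrate. Use washed inocula and a parallel set with 50 µM iron. Sample on days 2, 4 and 7, record growth, and read the CAS shuttle assay at one hour and again after several, alongside medium blanks and desferrioxamine. Activity that disappears with iron is good evidence of production.

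If it stays negative across carbon sources despite iron-limited growth, check the cluster for frameshifts and premature stops, and try LC-MS on concentrated supernatant. To claim cheating, you'd also need to show that it benefits at a producer's expense.

For the abstract, you could write that it "carries a putative desferrioxamine-type cluster and several ferric siderophore transporters, although production was not detected in a preliminary CAS assay."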